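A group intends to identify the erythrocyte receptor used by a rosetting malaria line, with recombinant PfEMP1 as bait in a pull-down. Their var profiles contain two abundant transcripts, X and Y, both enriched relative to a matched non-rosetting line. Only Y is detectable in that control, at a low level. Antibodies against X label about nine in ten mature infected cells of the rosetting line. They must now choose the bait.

These profiles arise by keeping cells that rosette and then averaging their transcripts. Suppose the retained cells descend from one displaying both X and Y, and only Y binds. Both transcripts rise, and anti-X labels nearly everything. If a few control cells express Y alone, only X looks exclusive. The observations therefore fit an inert X, which would be useless bait.

Now let antibodies to X and Y label fractions p and q. Their union cannot exceed one, so their overlap is at least p + q − 1. Two values of 0.9 would force an overlap of 0.8 or more. Cross-reactivity could also explain this, and evidence for co-display remains slight, so check with cross-adsorption and two-color staining.

Because these hypotheses differ in function, function must choose the bait. Produce both NTS-DBLα domains together, measure their binding to uninfected erythrocytes, and titrate IgG against each for rosette disruption, with irrelevant-variant controls. Start the pull-down with the variant that is surface-displayed, binds erythrocytes and elicits disrupting antibodies.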